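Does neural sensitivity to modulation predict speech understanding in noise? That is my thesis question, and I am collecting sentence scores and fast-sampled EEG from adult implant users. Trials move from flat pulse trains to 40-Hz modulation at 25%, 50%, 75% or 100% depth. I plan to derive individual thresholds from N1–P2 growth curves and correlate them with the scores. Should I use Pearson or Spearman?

Three of your four depths are below 100%, where N1–P2 change responses usually vanish despite encoding. Either correlation would inherit inflated or undefined thresholds.

Rebuild your predictor from the modulated segments' 40-Hz steady-state response. Interpolate out pulse artifacts, then verify each listener using full-depth recordings at 34, 37, 40 and 43 Hz. Unwrapped phase lag should climb about 11–18 degrees per hertz. Exclude flat slopes as artifact.

Find the shallowest depth whose Fourier coefficients pass Hotelling's T², then use Spearman, remembering that these are coarse upper bounds without perceptual validation.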